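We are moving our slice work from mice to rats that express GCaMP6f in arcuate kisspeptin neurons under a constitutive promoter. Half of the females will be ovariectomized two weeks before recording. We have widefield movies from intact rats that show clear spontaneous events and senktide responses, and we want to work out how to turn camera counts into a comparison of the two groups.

Pilot the illumination in both groups, with senktide, before fixing any settings. The reason follows from how counts arise:

C = D + k × P × t × N × b(Ca).

Here D is camera offset, k an instrument constant, P delivered power, t exposure, N the amount of indicator, and b its calcium-dependent brightness.

A constitutive promoter may keep N similar, but it does not fix b. In mice, these neurons can rest severalfold brighter after gonadectomy without evidently more indicator or more frequent events. Altered resting calcium is plausible but unproven. The evidence is limited, so test whether rats behave alike.

Suppose intact cells rest at 20% of the usable range. Cells four times brighter rest at 80%, and any rise beyond 25% clips. Dividing by baseline cannot recover those counts.

If no common setting works, hold exposure and gain constant and adjust P until baseline histograms match, with the 90th percentile below about 30% of range. Confirm that peaks fit.

Rearranging gives (C − D)/(P × t) = k × N × b(Ca), so measuring power lets you approximate the brightness difference that matching hides.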